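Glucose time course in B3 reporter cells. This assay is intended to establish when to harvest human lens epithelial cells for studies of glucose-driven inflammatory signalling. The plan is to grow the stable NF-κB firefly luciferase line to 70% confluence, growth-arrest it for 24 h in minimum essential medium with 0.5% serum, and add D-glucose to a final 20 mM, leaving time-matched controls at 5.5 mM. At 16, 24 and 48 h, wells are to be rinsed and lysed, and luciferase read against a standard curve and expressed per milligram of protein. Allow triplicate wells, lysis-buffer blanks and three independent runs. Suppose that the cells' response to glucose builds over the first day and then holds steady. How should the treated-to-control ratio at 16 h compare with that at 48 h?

Let's sketch the response rising until about 24 h and then flattening, and ask whether our reporter follows it. Firefly luciferase turns over within a few hours in cells, so it lags slightly but does not accumulate for days. That lag would, if anything, lower the 16 h point further.

Could osmolarity be driving the signal? We are adding 14.5 mM glucose, about 5% of the medium's osmolarity, whereas strong osmotic activation generally takes several times that. To reverse our comparison, it would have to produce an early burst outweighing the developing glucose response, which is unlikely. A matched mannitol control would help attribute the effect to glucose, but the timing does not depend on it.

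We might also worry about controls running short of glucose by 48 h. Subconfluent, growth-arrested cells in an ordinary medium volume should draw it down without exhausting it, and protein normalisation covers modest differences in cell mass.

So we expect a smaller treated-to-control ratio at 16 h than at 48 h, with the 24 h ratio close to the 48 h plateau. Harvesting at about 24 h is the earliest sensible choice for the full response.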